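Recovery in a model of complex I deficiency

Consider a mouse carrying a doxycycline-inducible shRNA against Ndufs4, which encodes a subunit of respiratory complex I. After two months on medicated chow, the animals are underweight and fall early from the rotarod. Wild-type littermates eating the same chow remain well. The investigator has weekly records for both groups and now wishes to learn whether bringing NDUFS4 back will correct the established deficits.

Returning the mice to plain chow cannot settle this. Doxycycline inhibits mitochondrial translation, and deficient animals may suffer at a dose their littermates tolerate. Drug relief and protein rescue therefore both predict a genotype × withdrawal interaction.

Instead, restore the protein while doxycycline continues. Recode the cDNA to escape the shRNA and package it in an AAV that reaches the affected cells. Pilot doses for near-normal expression, since cardiac overexpression can kill. Randomize impaired mice, balanced for performance, to this vector or empty vector on unchanged chow. This is the primary comparison. Add a withdrawal group, drug-fed controls without knockdown, uninduced transgenics and healthy vector recipients.

Follow weight and rotarod for about twelve weeks. Measure protein in nervous tissue, heart and muscle at baseline, early in recovery and at the end, with a downstream marker and neuron counts.

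Improvement with the vector supports rescue. Improvement only after withdrawal suggests a drug contribution, although poor delivery, overexpression and prior neuron loss need excluding. Evidence for this sensitivity is mixed across laboratories, so check it by giving doxycycline to mice made deficient another way.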